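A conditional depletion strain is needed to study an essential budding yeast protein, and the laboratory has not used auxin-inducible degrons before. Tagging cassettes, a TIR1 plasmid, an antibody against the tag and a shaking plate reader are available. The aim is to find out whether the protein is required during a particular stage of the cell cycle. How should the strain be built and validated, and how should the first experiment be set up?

Integrate TIR1 first, then tag the gene at its own locus in that strain, keeping the parent as a control. Use a MATa background, ideally bar1, for alpha-factor synchronization. Add the degron and epitope at the C terminus unless that end is functionally important, check both junctions by PCR, and keep two independent isolates. Check which TIR1 you have: wild-type OsTIR1 needs about 0.5 mM IAA, whereas the less leaky F74G variant uses about 1 µM 5-Ph-IAA.

Validate growth in the plate reader at 30°C from an OD600 of about 0.05, comparing the complete strain with TIR1-only and tag-only controls across an auxin series, including solvent alone. It should grow normally without auxin and stop with it. Then blot samples taken 0, 15, 30, 60 and 90 minutes after addition, aiming for at least 90% loss within 30 to 60 minutes. Growth curves alone cannot show that depletion is fast enough. Make the IAA stock fresh in ethanol or DMSO and protect it from light.

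Poor growth without auxin calls for moving the tag if the tag-only strain is also sick, or for F74G or inducible TIR1 if it is healthy. Slow depletion usually calls for more TIR1 expression.

For the first experiment, arrest log-phase cells in alpha factor for two to three hours (about 50 ng/ml for bar1, or 5 to 10 µg/ml otherwise). Split the culture, add auxin or solvent for the measured depletion time, then wash and release into the same treatment. Sample every 15 minutes for two hours for budding, DNA content, nuclear division and a western. Include the TIR1-only strain with auxin.

This reveals the first stage that fails. To test when the protein acts, deplete during a later arrest, using 200 mM hydroxyurea or 15 µg/ml nocodazole, and release. That distinction matters because damage incurred in S phase often appears as a mitotic arrest.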